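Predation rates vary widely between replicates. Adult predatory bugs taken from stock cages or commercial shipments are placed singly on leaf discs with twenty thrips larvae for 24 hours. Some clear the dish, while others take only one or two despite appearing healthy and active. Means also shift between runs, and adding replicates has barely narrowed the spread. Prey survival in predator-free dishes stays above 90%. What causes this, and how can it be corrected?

The likeliest cause is that the bugs differ in hunger, sex and age. Recently fed adults, males and old individuals may eat little, whereas hungry, egg-laying females can clear a dish. The mix changes with each cage or shipment, which shifts run means, and extra replicates won't reduce that underlying spread.

Collect last-instar nymphs, rear them on a common diet, and test mated females about three to seven days after the final moult. Feed them to excess, then starve them individually for 24 hours with a moist wick, shortening this if any weaken. If you must use shipped adults, select females and give them three days of standard feeding before starvation. Bugs raised on rich food such as moth eggs may coast on reserves for a couple of days, so if many still barely feed, compare a 48-hour fast or a few days on thrips before starvation.

Prey size is the next suspect, because first-instar thrips are taken in greater numbers than second instars. Use one stage from a synchronised cohort, and keep temperature, leaf type and start time constant. Cleared dishes also hide true consumption, so offer forty to sixty larvae, enough that some always remain.

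To check, run fifteen standardised females alongside fifteen unselected adults, sexing the latter afterwards. If the standardised group stays variable, retest it after the same feeding and starvation routine. Consistently poor feeders suggest predator condition, while changing ranks suggest the arenas or prey. Include every treatment in each run and analyse run as a block.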